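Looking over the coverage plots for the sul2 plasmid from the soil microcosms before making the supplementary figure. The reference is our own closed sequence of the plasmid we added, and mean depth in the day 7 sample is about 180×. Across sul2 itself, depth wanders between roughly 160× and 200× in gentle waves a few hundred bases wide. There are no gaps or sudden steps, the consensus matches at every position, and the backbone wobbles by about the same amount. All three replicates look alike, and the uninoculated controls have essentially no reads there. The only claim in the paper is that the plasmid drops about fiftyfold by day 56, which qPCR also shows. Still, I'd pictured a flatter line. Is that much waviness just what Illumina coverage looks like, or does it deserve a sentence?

That is just what Illumina coverage looks like, and it doesn't need a sentence.

At a mean of 180×, random sampling alone gives a standard deviation of about 13×, so 160× to 200× is well within expectation. The variation appears as waves because neighbouring bases are covered by the same fragments, which smooths it over a few hundred bases. Local GC content and library preparation add small biases of their own, so even the same bumps recurring across replicates would be normal.

Go ahead with the figure. Start the y axis at zero so the wobble appears in proportion, mark sul2, and give any window size in the legend. If day 56 shares the panel, normalise for sequencing depth and use a log axis instead, so both time points are readable.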